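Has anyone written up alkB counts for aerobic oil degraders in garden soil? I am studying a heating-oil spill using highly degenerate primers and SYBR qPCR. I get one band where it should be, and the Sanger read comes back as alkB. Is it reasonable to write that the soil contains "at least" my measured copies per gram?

No, because you could be overcounting. Degenerate primers can amplify unrelated soil genes, and SYBR detects them all. Your band and read can hide many rare products of similar length.

Assay unoiled soil from that garden, then deep-sequence products from high, low, and unoiled samples. Identify them using a general database and a tree with verified alkB references. As a rough check, multiply each count by target reads divided by total quality-filtered reads. Redesign your primers if that fraction is small or enrichment disappears. Until then, report apparent copies that may be inflated.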